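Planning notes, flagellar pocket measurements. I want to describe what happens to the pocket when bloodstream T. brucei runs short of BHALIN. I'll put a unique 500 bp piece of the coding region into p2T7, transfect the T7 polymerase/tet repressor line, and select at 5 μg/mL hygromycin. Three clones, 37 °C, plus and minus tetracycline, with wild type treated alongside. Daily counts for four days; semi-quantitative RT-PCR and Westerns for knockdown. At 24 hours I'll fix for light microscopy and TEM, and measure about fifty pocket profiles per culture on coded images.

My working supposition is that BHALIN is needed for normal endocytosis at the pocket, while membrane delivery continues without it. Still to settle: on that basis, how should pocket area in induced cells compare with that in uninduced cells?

The pocket is the cell's only site of endocytosis and exocytosis, so its size reflects the balance between them. Bloodstream forms turn over a surface's worth of coat in roughly a quarter of an hour. If retrieval falters while delivery continues, membrane will accumulate quickly.

Could silencing of another gene be responsible? That would need a stretch of near identity to a transcript that also affects the pocket. The fragment is unique, which makes this unlikely in trypanosomes. The three clones cover insertion effects, and treated wild type covers tetracycline itself. I can reasonably attribute an induced defect to BHALIN loss once the blots confirm depletion.

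On my supposition, pocket area should be clearly larger in induced cells. Provided the protein has fallen by 24 hours, I expect a distribution shifted upwards, with some profiles several times normal size and rounded "BigEye" cells visible by light microscopy. Growth should then slow. Uninduced clones and treated wild type should keep small pockets. I'll compare per-culture medians, paired by clone.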